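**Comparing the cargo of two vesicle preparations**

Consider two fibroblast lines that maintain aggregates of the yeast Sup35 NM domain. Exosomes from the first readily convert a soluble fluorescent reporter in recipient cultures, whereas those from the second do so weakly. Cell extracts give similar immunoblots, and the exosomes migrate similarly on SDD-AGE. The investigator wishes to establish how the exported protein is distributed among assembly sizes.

Similar agarose profiles can conceal very different oligomer populations, since only SDS-resistant species survive and small ones are poorly resolved. Assemblies should therefore be stabilized covalently ahead of detergent exposure.

Adjust unlysed exosomes to equal NM concentrations in PBS. Combine 10 µL with 5 µL of freshly diluted 0.015% glutaraldehyde (0.005% final), hold at 37°C for 15 minutes, and add 1 µL of 1 M Tris-HCl, pH 8. Denature in SDS, separate on a 4–12% Bis-Tris gel, and immunoblot its full length. Approximate subunit number equals apparent band mass divided by apparent monomer mass. Express monomer, discrete oligomers, and larger species as fractions of each lane.

The essential control is exosomes from cells with exclusively soluble NM, treated beside their lysate. The lysate should remain monomeric, yet the vesicles may yield a diffuse smear. A lysate control alone would let such a smear pass for aggregation.

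The approach is comparative and has had limited testing. Confirm patterns in independent harvests, and measure vesicle numbers before attributing activity to size.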